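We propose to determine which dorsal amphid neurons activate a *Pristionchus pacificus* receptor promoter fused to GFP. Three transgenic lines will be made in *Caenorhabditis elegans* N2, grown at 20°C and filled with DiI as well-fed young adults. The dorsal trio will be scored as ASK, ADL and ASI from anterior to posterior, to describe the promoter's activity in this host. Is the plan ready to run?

With two species in the proposal and identities read from a stain, I checked whether the marker is being used beyond its established range. When it is, different cells can occupy a familiar pattern and inherit the wrong names. That probably happens in *P. pacificus* itself, where axon routes and other anatomy indicate a trio of ADF, ASK and ADL, the first ending in two cilia on a bulbous base.

Here, however, only the promoter comes from that species. The neurons taking up dye belong to adult N2 animals, for which ASK, ADL, ASI is the textbook order, and the conclusion is confined to that host. The plan is ready, and the authors should score GFP overlap using the standard names.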